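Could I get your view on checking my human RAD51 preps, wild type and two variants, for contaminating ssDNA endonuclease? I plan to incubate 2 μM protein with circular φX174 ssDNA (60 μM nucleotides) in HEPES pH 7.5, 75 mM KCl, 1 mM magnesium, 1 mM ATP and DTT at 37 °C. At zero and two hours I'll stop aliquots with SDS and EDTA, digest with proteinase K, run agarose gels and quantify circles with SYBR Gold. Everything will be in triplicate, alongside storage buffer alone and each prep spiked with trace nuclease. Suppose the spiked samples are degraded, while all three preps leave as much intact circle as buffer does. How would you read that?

Let's follow one φX174 circle through the two hours. It meets RAD51 and ATP, and filaments begin to form, so our first worry is that a protein coat could hide it from a contaminating nuclease. At three nucleotides per monomer, though, 2 μM RAD51 covers at most 6 μM of the 60 μM nucleotides. Roughly nine tenths of the DNA stays uncoated, and ATP hydrolysis in magnesium lets the protein redistribute. Even if cooperative binding shelters a few circles completely, most remain exposed.

Now we take the nuclease's side. ATP binds much of the magnesium, leaving roughly 0.2 to 0.3 mM free at the start, which is below the optimum for some enzymes. However, the degraded spikes show that a trace nuclease can work in this mixture, with each prep and whatever its storage buffer brings along. An enzyme with different metal requirements might stay quiet, but that limits how far we extend the result without undermining it under these conditions.

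Could a circle be cut and still be counted as intact? With no complementary strand to hold it closed, one cut makes it linear, and further cuts spread it into a smear. RAD51 might hold the pieces together or shift the band, but SDS and proteinase K remove it, while EDTA prevents metal-dependent cutting during the digestion. The zero-hour samples would reveal losses in recovery, and buffer alone accounts for spontaneous breakage. A strict exonuclease would find no end to attack, but you are asking about endonucleases.

I would read this as no detectable ssDNA endonuclease activity in any of the three preps, at this protein concentration and over two hours in this buffer. With DNA in large excess and the spikes working, I am fairly confident that the risk of a masked contaminant is low. Go ahead as planned.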